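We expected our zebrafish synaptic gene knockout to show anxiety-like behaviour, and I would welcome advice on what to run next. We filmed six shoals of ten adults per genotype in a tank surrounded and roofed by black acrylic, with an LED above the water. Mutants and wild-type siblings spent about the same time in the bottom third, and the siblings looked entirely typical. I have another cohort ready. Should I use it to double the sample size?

Use that cohort to add an exposed condition. An enclosure can abolish even severe bottom-dwelling without shifting wild types, so neither typical siblings nor more enclosed shoals can exclude it.

Split each genotype between your enclosure and the same tank standing uncovered mid-room, matching water depth and brightness. Score every third, since enclosure can also reveal surface-dwelling. Treating shoals as replicates, estimate the genotype difference in each setting and test the interaction. Claim a negative only if both intervals exclude a meaningful effect. Masking is documented only narrowly, so your line may still prove normal.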